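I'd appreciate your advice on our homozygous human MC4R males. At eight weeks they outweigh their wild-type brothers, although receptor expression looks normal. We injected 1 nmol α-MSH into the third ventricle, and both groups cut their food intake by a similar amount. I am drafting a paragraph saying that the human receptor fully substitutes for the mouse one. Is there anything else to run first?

Matching responses like these arise either when receptors are equivalent or when the dose pushes both to the response ceiling. A nanomole of α-MSH can do the latter, even if the human receptor responds poorly to what the brain releases. The extra weight makes that worth checking.

Titrate α-MSH downward in the wild-type brothers in three- to fivefold steps, and keep the lowest dose that dependably reduces eating. Then compare genotypes with vehicle, that dose and a fivefold higher one. Expect the useful pair to lie near 40 and 200 pmol, with 200 already enough to conceal a deficit. Those figures are only lightly supported, so let your titration decide.

Dose two hours before lights-off, express five-hour intake relative to each male's baseline, and test the genotype-by-dose interaction. If the knock-ins lag at the small dose but catch up at the larger, write that they remain responsive but are less sensitive. If everyone responds maximally to both, reduce the dose further. Hold the claim of full substitution until then.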